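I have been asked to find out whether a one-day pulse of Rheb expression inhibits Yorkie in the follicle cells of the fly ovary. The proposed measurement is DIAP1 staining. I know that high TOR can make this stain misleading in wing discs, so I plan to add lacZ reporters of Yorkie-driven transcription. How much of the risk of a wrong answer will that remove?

The short pulse catches my attention, because lacZ protein is long-lived. Material made before induction could conceal a modest transcriptional decline a day later.

Reporters are still my best option. In wing discs, abnormally high TOR strongly lowers DIAP1 while Yorkie reporters show no detectable change, likely through a route that bypasses Yorkie. Tsc1 loss lowers DIAP1 in eye discs too. For follicle cells, that gives me a reason to check, but no figure for how much error I will remove.

I will try several reporters, including fj-lacZ and 2B2C-lacZ, first confirming expression at my chosen egg chamber stage. I will image each with DIAP1 and run Yorkie RNAi using the same driver, temperature and pulse. Any reporter that ignores the knockdown tells me nothing under these conditions.

This protects me from blaming Yorkie on DIAP1 evidence alone, though it cannot exclude a small decrease. I will infer reduced output only if validated reporters fall with Rheb, and report steady ones as showing no detectable change.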